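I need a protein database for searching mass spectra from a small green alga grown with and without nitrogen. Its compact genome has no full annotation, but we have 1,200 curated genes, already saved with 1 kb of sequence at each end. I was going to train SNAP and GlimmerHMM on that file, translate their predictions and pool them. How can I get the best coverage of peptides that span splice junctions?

First, retrain each finder with 250, 500 and 1,000 bases of flank, and choose its length separately. Junction peptides enter your database only if the exon boundaries are right. Your existing file could lower SNAP's exon sensitivity by as much as ten points or so, even if it suits GlimmerHMM, and no search setting will recover an absent sequence.

Withhold one chromosome's curated genes for testing and another group for tuning. Use identical training genes in all exports, with coordinates adjusted. Predict across the chromosomes bearing the tuning genes, and count exons matching at both ends, looking only between curated start and stop codons. Divide that count by reference exons for sensitivity and by predicted exons for specificity. Decide on these measures, since whole-gene scores can conceal the loss.

Little is established about the best length in algae, so confirm your choices by resampling the training genes. Score the test chromosome once, then predict across the genome, translate, pool and remove duplicate proteins before searching your spectra.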